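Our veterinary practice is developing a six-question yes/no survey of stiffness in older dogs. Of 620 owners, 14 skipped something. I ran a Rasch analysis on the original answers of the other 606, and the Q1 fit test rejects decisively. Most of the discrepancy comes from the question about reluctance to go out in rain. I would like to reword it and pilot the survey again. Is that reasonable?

Most people would start by examining the worst-fitting question, and here that is right. Q1 can reject a sound scale when blanks have been filled with each respondent's likeliest answer to each item, because those entries are too predictable. You analysed only answers that owners actually gave, on complete forms, so that explanation does not apply.

Plot observed against expected yes rates for the rain question across score groups, and ask owners how they understood it. Then reword it and test the revised survey on a fresh sample.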